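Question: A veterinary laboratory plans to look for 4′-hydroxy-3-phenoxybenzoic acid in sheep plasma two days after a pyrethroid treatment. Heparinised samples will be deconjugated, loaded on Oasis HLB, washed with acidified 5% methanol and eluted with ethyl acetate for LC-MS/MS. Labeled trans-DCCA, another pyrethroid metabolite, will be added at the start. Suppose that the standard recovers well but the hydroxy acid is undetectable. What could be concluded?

Model answer: Absence from the whole sample is being inferred from one retained fraction. Substances distribute themselves differently during preparation, so the portion chosen for analysis may contain hardly any of the one sought. Engineered bacteria fed fluoride illustrate this: their fluorinated sugar phosphate accumulates mostly in the medium, possibly through membrane leakage, and examining only the cells makes a working pathway seem dead.

Here the eluate is equivalent to those cells. The standard vouches only for compounds that behave as it does, and it lacks the target's phenol group. The laboratory could wrongly decide that the metabolite does not circulate in sheep.

From urine, this HLB procedure delivers only around 10% of the hydroxy acid, even while most compounds recover fully. Overly strong binding is a possible explanation. A similar loss from plasma should be suspected and tested.

Compare HLB with Bond Elut Plexa, which recovers this acid well from urine but can be worse for polar neutrals. For each, run plasma blanks and triplicates spiked with the target before and after extraction, taking the area ratio as recovery. Adopt the better sorbent, then establish spike levels and a detection limit before interpreting any negative sample.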